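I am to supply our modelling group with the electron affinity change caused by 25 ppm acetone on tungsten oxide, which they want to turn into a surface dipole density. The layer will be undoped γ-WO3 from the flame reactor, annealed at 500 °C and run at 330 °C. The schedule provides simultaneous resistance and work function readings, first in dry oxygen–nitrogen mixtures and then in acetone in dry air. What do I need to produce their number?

Before subtracting anything, I must find out whether the oxygen data can define a line. I'll go from 20 vol% O2 down to zero and up again, wait for steady signals at every level, and require a straight plot of ln R against φ that repeats on the return.

I expect it to fail, because resistance and work function are non-monotonically related in dry oxygen on this kind of γ-WO3. The affinity change is what remains of Δφ after removing the band bending read from that line, assuming a fixed bulk Fermi position. If I force a fit, my choice of points sets the remainder, and therefore their dipole density.

Acetone in dry air behaves log-linearly on this material. I'll measure several concentrations at fixed oxygen, verify linearity and shifts well clear of the noise, and fit ln(R/R_air) = Δφ/(mkT) relative to dry synthetic air. That cannot rescue the subtraction, since a proportional affinity change could be hidden inside m.

If oxygen turns out non-monotonic, I'll send the apparent m and tell the modellers to leave the dipole density undetermined.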